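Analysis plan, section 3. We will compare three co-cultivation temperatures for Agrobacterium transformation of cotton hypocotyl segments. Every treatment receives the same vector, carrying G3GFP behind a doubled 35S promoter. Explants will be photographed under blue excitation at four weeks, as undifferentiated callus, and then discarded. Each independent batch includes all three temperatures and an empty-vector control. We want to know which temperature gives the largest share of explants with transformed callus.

Score each explant for fluorescent callus at fixed camera settings, using the empty-vector control to set the threshold. G3GFP would be a concern if we were scoring somatic embryos, because it turns pale as cotton differentiates, while sfGFP and Clover stay bright under the same promoter. Our measurements end at callus, where G3GFP is strong, so the reporter suits the job. Divide positive explants by total explants on each plate, and compare temperatures by binomial regression, accounting for batch and variation between plates. Report the proportions with confidence intervals.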